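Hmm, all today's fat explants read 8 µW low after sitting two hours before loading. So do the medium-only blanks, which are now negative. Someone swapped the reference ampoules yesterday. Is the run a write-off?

No, it's very likely recoverable. An equal shift in explants and blanks points to a baseline offset from the swapped references, since the two-hour wait couldn't make medium read negative.

If the blanks are flat and agree, subtract their mean from each trace, which adds back about 8 µW. If they drift together, subtract them point by point. Should they differ between channels, measure a blank in each channel before anyone touches the references again, and correct individually.

Before the next run, check that the references match your sample ampoules in type and fill, are tightly sealed, and contain sterile water or fresh medium. Then let them equilibrate and redo the baseline.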